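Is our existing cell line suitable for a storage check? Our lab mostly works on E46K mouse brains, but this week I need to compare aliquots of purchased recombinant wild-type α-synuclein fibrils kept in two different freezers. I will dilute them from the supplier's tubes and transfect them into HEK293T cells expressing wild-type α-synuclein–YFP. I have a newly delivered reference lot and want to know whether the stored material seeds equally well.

Yes, your wild-type line is the right one to use.

Matching the reporter to the seed becomes unreliable when the seeds come out of a brain. For example, extracts from E46K mice given E46K fibrils can leave an E46K reporter blank, perhaps because those aggregates grow too slowly for dividing cells. That is when a full-length E46K,A53T reporter is worth using. Your samples are recombinant wild-type fibrils straight from the tube, and these readily seed the wild-type reporter. You can run an ordinary titration.

1. Bring the stored aliquots and the reference to the same protein concentration. Thaw and sonicate them identically, because fragment size affects seeding.

2. Prepare the same dilution series for each, spanning a strong response down to background.

3. Plate the cells at one density and transfect replicate wells, keeping the amount of transfection reagent constant. Put the reference series and wells containing only buffer and reagent on every plate.

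4. Image after about four days. For each well, divide total aggregate fluorescence by cell count, and flag any dose that causes obvious cell loss.

5. Subtract the buffer background and plot the signal against concentration. Choose a signal level on the rising part of all the curves, and read off the concentration each sample needs to reach it.

6. Divide the reference concentration by the stored sample's concentration to obtain relative activity. An aliquot that needs twice as much protein has half the activity. Repeat on separate days to see how much this ratio varies.

If the reference works and a stored aliquot is consistently weak, you can take that as lower seeding activity. Bear in mind that a difference from the new delivery could reflect the lot as well as storage, so the cleanest comparison between freezers uses aliquots from a single lot.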